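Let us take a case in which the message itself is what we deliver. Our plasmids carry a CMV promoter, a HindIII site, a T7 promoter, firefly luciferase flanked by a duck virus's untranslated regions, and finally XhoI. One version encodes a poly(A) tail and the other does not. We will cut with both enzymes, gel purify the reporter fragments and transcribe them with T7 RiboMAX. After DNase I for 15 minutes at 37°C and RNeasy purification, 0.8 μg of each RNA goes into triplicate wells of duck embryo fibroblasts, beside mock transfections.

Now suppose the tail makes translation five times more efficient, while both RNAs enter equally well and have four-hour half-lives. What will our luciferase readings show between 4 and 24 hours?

I first want to know whether the light can come from anything except the delivered RNA. Surviving plasmid with a CMV promoter could keep making message and obscure the comparison. But HindIII cuts between CMV and T7, so the purified fragment has lost that promoter, and DNase follows. Any intact plasmid would have to escape digestion, the gel and DNase, so I expect a negligible contribution.

Next I notice that no capping step is mentioned. Translation would then depend on the viral 5′ region supporting internal initiation, and the 5′ triphosphate could provoke an innate response in duck cells. Either could lower the absolute signal. However, both RNAs have the same 5′ end and preparation, and the premise is that they are translated with a fivefold difference and decay equally, so I see no reason for this to change the ratio.

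That leaves the kinetics. Luciferase is made in proportion to the remaining RNA and is itself degraded, with a half-life of roughly three to four hours in cells. If I take four hours for both and assume prompt delivery, the signal is proportional to time multiplied by the fraction of RNA remaining. That curve peaks near six hours, is close to its peak at four and eight hours, and falls to about 70% at twelve hours and just under 20% at twenty-four. The tail multiplies the whole curve by five without altering its shape.

I therefore expect the tailed RNA to give about five times the mock-subtracted signal of the untailed RNA at every time point. Both should peak at roughly four to eight hours, a little later if uptake is slow, then decline in parallel on a log plot to roughly a tenth to a fifth of peak by 24 hours. The ratio will become noisy only if the untailed signal approaches the mock background.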